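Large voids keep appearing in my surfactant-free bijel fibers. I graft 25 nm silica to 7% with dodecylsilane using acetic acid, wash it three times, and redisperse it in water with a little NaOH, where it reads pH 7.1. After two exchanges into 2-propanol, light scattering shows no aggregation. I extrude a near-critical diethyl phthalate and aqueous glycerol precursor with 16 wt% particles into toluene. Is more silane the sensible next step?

Yes, increase the grafting. Adjusting silane alone can mislead when particles go straight from the water washes into alcohol, because residual acetic acid leaves them near pH 3, weakly ionized and prone to forming coarse domains. Yours left the water at pH 7.1, so that cause is absent.

At neutral pH, 7% coverage is low enough to explain macrovoids. Try 13%, 15% and 17% with everything else fixed, and compare confocal sections from core to rim. Expect coarsening again around 20%, although the best coverage may differ for your silica.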